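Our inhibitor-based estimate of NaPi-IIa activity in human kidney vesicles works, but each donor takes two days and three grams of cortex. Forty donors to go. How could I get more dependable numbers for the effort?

I'd scale down and separate preparation from assay. Make vesicles from 0.5 to 1 g of cortex, four to six donors at a time, and snap-freeze single-use aliquots. Then assay in batches with about 20 µg of protein per filter. First check on three donors that this matches your current method.

Run just sodium plus vehicle, sodium plus inhibitor and a sodium-free blank, in quadruplicate at one early, linear time point. Make sure the inhibitor is selective for NaPi-IIa, such as BAY-767. If yours is LC-1, switch before the next donor, because it also blocks NaPi-IIb and NaPi-IIc and can as much as double an adult's estimate. Include a pooled reference prep in every run to expose drift, and report absolute inhibitor-sensitive uptake alongside the percentage.

If filtering is the bottleneck, try 96-well filter plates, provided you can stop and wash quickly enough. Save leftover vesicles for a NaPi-IIa blot, which supports the estimate but can't replace measuring activity.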